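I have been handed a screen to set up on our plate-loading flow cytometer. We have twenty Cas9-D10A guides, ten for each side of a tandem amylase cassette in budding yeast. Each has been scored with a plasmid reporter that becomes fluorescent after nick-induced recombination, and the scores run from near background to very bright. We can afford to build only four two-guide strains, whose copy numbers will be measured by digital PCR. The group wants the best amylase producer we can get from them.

Most people would sort by fluorescence and combine the two brightest guides from each side. That could spend all four strains on the same poor design. Strong nicks on both flanks can yield less than their summed effects, or no expansion, while a dim guide can multiply the gain from a bright one. I need a spread of partner strengths.

1. I will use the reporter to shortlist one strong anchor guide and several opposite-flank partners. It is a useful predictor of chromosomal expansion, but it cannot capture each target's final position.
2. I will measure those guides singly at the finished array, checking also that the repeat contains a replication origin. These rates determine which guides count as strong.
3. I will give the anchor two moderate partners, aiming at about a third to half of its solo rate, plus one weak partner and one strong partner. The last is my check, because the case against two strong guides comes from only a handful of pairs.
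4. I will induce the four pairs, their singles and a guide-free control for roughly three days, using at least three cultures each.
5. For every passage I will record log2(final density / initial density), and the sum will give generations. The digital PCR copy increase divided by that sum gives the rate.
6. I will compute synergy as pair rate / (anchor rate + partner rate) and test each interaction by two-way ANOVA, adjusting for multiple comparisons.
7. I will advance the pair with the greatest absolute gain, since a ratio can flatter guides with tiny solo rates. If everything stalls, I will try making one side weaker still.
8. I will confirm tandem repeats by long-read sequencing and assay amylase in clones spanning a range of copy numbers. The best producer may have an array of intermediate length.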